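Matching a reagent's name and dose does not match everything in the bottle, so an effect can come and go with the manufacturer.

Medium from blood cells exposed to alpha-1-antitrypsin can reduce other cells' release of an inflammatory messenger. Some preparations of this protein work, while others do little at the same concentration, probably because purification leaves a sulfur group in different states.

Similarly, arteries from rats euthanised with one brand of pentobarbital barely respond to flow, although another brand leaves the response intact. Additives may be responsible. The cells still pass their viability test, so in this case too a product difference looks like biology.

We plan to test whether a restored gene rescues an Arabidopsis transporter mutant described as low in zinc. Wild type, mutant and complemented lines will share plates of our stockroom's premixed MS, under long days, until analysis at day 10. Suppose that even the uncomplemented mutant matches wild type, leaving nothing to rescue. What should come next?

The plan expects an effect found with one supply to survive a move to another, although unlisted differences could remove it.

| Named material | Hidden variable | Tempting conclusion |
|---|---|---|
| Antitrypsin | Probably free thiol | The protein is inactive. |
| Pentobarbital | Possibly additives | The artery ignores flow. |
| MS | Citrate | The mutant is normal. |

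Citrate is no part of standard MS, but one premix contains 50 µM. It can lower seedling iron, and in one mutant it brings out a zinc deficit of about half that is otherwise absent at day 10. Our plates might lack something that the original plates supplied. Unlike the unidentified drug additive, this candidate can be added deliberately.

Make MS from individual salts, and split it into 0, 50 and 100 µM citrate treatments at pH 5.7. Include the medium used in the original description. Grow all lines on each, with at least three pools of about 200 seedlings, and add a day 13 harvest, when a deficit may emerge without citrate. Judge rescue wherever mutant and wild type separate, and state the age and citrate concentration.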